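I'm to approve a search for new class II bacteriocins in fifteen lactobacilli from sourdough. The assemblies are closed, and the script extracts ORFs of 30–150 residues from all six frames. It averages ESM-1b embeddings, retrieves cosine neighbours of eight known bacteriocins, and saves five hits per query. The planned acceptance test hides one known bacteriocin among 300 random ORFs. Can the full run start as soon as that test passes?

The rehearsal is much smaller than the real search, and the score keeps only part of each vector, its direction. A score that blurs a useful distinction can look excellent among a few competitors, then fail when thousands more get a chance to beat the target.

In these genomes the competitors will be all the unrelated short ORFs. For class II microcins, cosine can miss a true member at genome scale whichever relative is the query. Discarding vector length might be the reason, but nobody has established that. My bacteriocins are also short and divergent, so I suspect the same risk. We could pass the small test and then shelve strains that carry just what we want.

The plan needs a different test first, especially as findings vary between labs and this is another family. I'll use every short ORF from a genome with a known bacteriocin, query with the other members, and exclude self-matches. Alongside cosine I'll run Manhattan and Euclidean distance on the raw averaged vectors, with no unit normalization, since that makes Euclidean rank exactly as cosine does. Manhattan is my provisional choice, but I'll approve whichever most consistently puts known members in the top five. Until one does, an empty shortlist won't count against any strain.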